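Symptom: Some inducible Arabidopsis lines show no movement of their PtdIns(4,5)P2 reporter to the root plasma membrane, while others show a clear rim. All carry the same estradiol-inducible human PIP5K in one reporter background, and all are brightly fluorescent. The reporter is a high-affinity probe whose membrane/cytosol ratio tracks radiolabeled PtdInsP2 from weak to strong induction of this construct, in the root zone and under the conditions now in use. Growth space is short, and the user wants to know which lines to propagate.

Likely cause: The lines without a rim make little extra PtdIns(4,5)P2. Shortlist from the images.

A motionless reporter is misleading when nobody has shown that it detects the product of the induced kinase. In Arabidopsis roots, PH(PLC) can remain cytosolic through a massive rise in the lipid, so screening with it can eliminate strong lines. In that situation every line needs a direct lipid measurement, and a response to salt is no substitute. Your probe, however, has been checked against the lipid itself, with the same kinase, tissue and conditions, across the range you need. That is the validation required for an imaging screen.

Remedy:

1. Grow each line beside the reporter parent, and divide the seedlings between estradiol and solvent alone. Use the age, dose and timing covered by the calibration.
2. Image several roots per treatment in the calibrated zone. Hold the microscope settings constant, and avoid saturated pixels and damaged cells.
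3. Subtract background, then divide plasma membrane intensity by cytosolic intensity for each cell. Average the cells within a root, and treat roots as the replicates.
4. For each line, divide the mean induced ratio by the mean mock ratio.
5. Keep lines whose increase reproducibly exceeds the parent's and whose mock ratio resembles the parent's. A high mock ratio suggests leaky expression.
6. Drop the lines that remain flat on a repeat induction.
7. Test the keepers across doses and times, and choose the shortest adequate induction, since root defects can appear within 12 hours.

There is no need to radiolabel every candidate for this decision. Repeat the calibration if you change the probe, enzyme or tissue. When you later interpret phenotypes, remember that the kinase also consumes PtdIns4P.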